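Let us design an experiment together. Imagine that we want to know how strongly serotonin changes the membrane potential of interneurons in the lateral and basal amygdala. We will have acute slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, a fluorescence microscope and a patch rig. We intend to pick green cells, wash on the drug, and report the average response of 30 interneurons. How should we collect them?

You may be tempted to stop at the thirtieth green cell. If you do, expect seven or eight principal neurons in your average, because they make up about a quarter of the green cells patched in this preparation. By staining for CaMKII, a principal neuron marker, the share is about a third. Their reason for expressing EGFP is an open question, but firing and morphology establish what they are independently of the stain.

So here is the habit to take away: identify each cell by something other than its glow. Before applying serotonin, inject current steps and classify the firing pattern. That distinguishes principal neurons from neurogliaform cells, CCK basket cells and interneuron-selective interneurons. Have 0.2% biocytin in the pipette, and check the anatomy of every cell you recover. What if a fill fails? You can keep the cell, since firing agrees with anatomy. Could you just avoid large cell bodies? No, because CCK basket cells are large too.

You should also measure the mixture in your own animals, ideally before recording begins. Take spare sections from about three mice. Stain for CaMKII, for which Abcam ab52476 works at 1:250, together with GABA or GAD67. Satisfy yourself that the surrounding principal neurons are well stained, and then score about 100 green cells in each mouse. The fraction that have CaMKII and lack the GABAergic marker is p. Don't substitute a panel of interneuron subtype markers. NPY, large CCK, and VIP or calretinin cells together account for only about a third of green cells, and you would be tempted to call all the rest unclassified interneurons.

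If p is high, begin by planning on at least N/(1 − p) recordings. With p at a third, our 30 interneurons call for 45 green cells or more. Then present principal and unidentified cells separately, and calculate the interneuron response from the cells you have identified as interneurons.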